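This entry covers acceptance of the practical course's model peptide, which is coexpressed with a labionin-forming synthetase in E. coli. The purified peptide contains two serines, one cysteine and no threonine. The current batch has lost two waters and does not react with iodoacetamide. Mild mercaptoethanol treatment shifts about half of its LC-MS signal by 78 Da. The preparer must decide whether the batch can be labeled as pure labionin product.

A gain of 78.01 Da appears when mercaptoethanol adds to an unsaturated residue. Complete labionin formation consumes both dehydroalanines, so labeling ordinarily points to one left over. That reading becomes unsafe when dehydrobutyrine sits in the ring beside the central labionin residue, where it can become highly reactive. Dehydrobutyrine comes from threonine, however, and this peptide has none. The ordinary reading applies.

1. Inspect an untreated aliquot, to confirm that the heavier species comes from the treatment.
2. Incubate 10 µM peptide with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Sample at one and five hours, because an early reading may miss material that has yet to react.
3. Calculate adduct/(adduct + unreacted). Once it levels off, this estimates the share containing dehydroalanine, provided both forms ionize similarly.
4. Assign that share as probable lanthionine plus dehydroalanine, since the iodoacetamide result indicates that the cysteine is already bonded.
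5. Repurify or remake the batch, because about half of it appears to lack the second crosslink.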